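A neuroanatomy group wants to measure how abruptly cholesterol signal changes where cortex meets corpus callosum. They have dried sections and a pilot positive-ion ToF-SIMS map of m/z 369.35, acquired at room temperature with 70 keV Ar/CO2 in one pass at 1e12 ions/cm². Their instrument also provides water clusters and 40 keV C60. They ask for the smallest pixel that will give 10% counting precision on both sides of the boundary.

A pixel of area A exposed to dose D receives DA impacts. If each produces Y detected cholesterol ions, the count is N = YDA. Poisson relative uncertainty is 1/√N, so 10% precision requires 100 counts. The minimum pixel width is therefore √(100/(YD)), provided the beam can be focused that finely.

With dose fixed, the dimmer region's yield decides the answer. That yield is the product of molecules ejected, the fraction ionised, the fraction ending up at m/z 369, and detection efficiency. Gentleness only limits losses to fragmentation. Thus C60 can fragment more and still outyield Ar/CO2, as it does in dried brain, possibly by sputtering more. Using the pilot's yield would demand needlessly coarse pixels, since a fourfold shortfall doubles the width.

Water raises the ionisation term, so start there, at about 20,000 molecules per 70 keV cluster. On spare tissue, measure Y = N/(DA) at matched dose, averaging about five areas per region per beam. These measurements are necessary because C60 also nearly loses grey matter in some laboratories. Insert the best cortical yield into the width formula, and remeasure if polarity or preparation changes.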